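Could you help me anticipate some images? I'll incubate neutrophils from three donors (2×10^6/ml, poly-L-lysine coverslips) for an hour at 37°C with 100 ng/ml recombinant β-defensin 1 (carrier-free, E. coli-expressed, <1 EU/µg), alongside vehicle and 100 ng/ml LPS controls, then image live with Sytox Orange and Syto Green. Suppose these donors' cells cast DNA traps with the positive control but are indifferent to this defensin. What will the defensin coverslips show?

If the cells ignore the peptide, I need to ask whether anything else in that tube could make them cast traps. The protein comes from E. coli and these donors respond to LPS, so residual endotoxin is my first thought.

A limit of 1 EU/µg is a routine specification for recombinant cytokines and similar proteins used at nanograms per millilitre. It silently relies on very little protein being added, and can become inadequate for antimicrobial peptides used at tens of micrograms per millilitre. Here, though, the dose is cytokine-sized. At 0.1 µg/ml, I get less than 0.1 EU/ml, roughly 10 pg/ml of LPS, which is about ten thousand times below the positive control. Such traces can stimulate monocytes or perhaps slightly prime neutrophils, but LPS-driven trap release generally needs nanograms to micrograms per millilitre. The contamination would have to exceed the specification by around a hundredfold or more before I'd worry about traps within an hour.

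I also wonder whether a cationic peptide could let Sytox in by damaging membranes directly. But 100 ng/ml is only about 25 nM, far below the micromolar levels where that becomes plausible. Poly-L-lysine and handling may activate or injure a few cells, but they will do so equally on the vehicle coverslips.

So I expect the defensin coverslips to look like vehicle. Most cells should be intact, round or modestly spread, with Syto Green showing compact, lobed nuclei and Sytox Orange excluded. There will be a few orange dead cells and perhaps an occasional spontaneous strand, at about each donor's vehicle frequency. The clear increase in Sytox-positive extracellular strands and diffuse DNA clouds should appear only with LPS.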